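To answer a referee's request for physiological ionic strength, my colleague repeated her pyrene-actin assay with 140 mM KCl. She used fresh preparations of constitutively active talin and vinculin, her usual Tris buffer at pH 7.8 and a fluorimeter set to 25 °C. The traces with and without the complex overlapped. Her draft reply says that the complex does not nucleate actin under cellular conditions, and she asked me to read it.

I would hold the reply, because this could be a false negative. Only the salt resembled a cell. KCl screens the electrostatic contacts involved in binding, while the warmth and lower pH that favor actin assembly were missing. This pair can look dead in cool, alkaline, salty buffer and still nucleate well when all three variables are set together.

She should rerun at 37 °C, pH 7.0 and 100 mM KCl, adjusting the pH warm and checking the temperature in the cuvette. After finding an actin concentration with a measurable lag, starting around 2 µM, she should compare each protein and the complex with actin alone by the ratio of maximum slopes.

Her fresh preparations also need an activity control at 25 mM KCl, pH 7.8 and 20 °C. Failure in both settings would point to the proteins.

If the warm assay is positive, she can work back up to 140 mM at that temperature and pH. She should promise the referee nothing there yet, since activity beyond 100 mM has not been established.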